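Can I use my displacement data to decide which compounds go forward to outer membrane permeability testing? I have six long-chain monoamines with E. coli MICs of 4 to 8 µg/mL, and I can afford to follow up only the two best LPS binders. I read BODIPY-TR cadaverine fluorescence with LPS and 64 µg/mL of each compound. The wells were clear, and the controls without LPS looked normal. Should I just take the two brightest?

Picking the brightest wells could eliminate your best binders. You dosed at 8 to 16 times the MIC, and monoamine signals can fall, by differing amounts, from about twice the MIC. Displaced dye probably self-quenches in mixed micelles with LPS. These need not cloud the well, may form below the compound's critical micelle concentration and cannot form in your controls.

Remeasure at 0.125, 0.25, 0.5 and 1 times each MIC, where displacement can already be substantial. Support for that range is slim, so first find one compound's peak by titrating to four times its MIC with identical LPS, dye, buffer and timing. Go lower if it peaks early, or keep doubling if the response is slight and increasing.

Score wells as 100 × (F − F0)/(Fref − F0), where F is your reading, F0 is LPS plus dye, and Fref includes 60 µg/mL colistin. Report downturns beyond replicate error without fitting them, and do not equate a peak with saturation. Advance the two compounds that respond most at matched molarity before any downturn.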